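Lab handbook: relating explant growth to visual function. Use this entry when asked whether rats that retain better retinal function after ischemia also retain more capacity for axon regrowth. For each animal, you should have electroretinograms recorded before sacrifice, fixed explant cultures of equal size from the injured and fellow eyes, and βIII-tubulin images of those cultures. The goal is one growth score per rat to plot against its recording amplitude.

Most people first plot tubulin-positive area against amplitude. However, ischemia draws extra Müller cells and astrocytes out of explants, and some express βIII-tubulin, so that correlation could reflect glial reaction. Build the score as follows.

1. Add GFAP and nuclear stains. GFAP matters most, because elongated glial processes can resemble axons and show no nucleus.
2. Image the whole border and mark a line 200 µm out, so every explant faces the same test.
3. On coded images, count thin, continuous, tubulin-positive crossings only if they are GFAP-negative. Distance by itself may not remove glia.
4. Examine overlaps by confocal sectioning. Axons often follow glia and would vanish under a GFAP mask.
5. Average five to eight attached explants per eye to dampen their variability. Plot the injured-minus-fellow difference against amplitude, giving each rat its own baseline.
6. Separately record double-positive cells and external GFAP area divided by explant area, to see whether function tracks glial migration.

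Describe any association as involving growth in culture, since this assay cannot establish regeneration in the animal.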